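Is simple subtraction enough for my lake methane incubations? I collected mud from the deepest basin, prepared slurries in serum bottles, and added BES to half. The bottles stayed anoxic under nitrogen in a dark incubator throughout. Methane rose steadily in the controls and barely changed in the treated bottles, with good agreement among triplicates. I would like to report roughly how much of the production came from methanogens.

Yes, go ahead. Subtraction becomes misleading in oxygenated, illuminated water, where BES can stimulate other methane production and potentially conceal its own inhibition. There you need independent evidence, such as mcrA transcripts. Your bottles contain dark, anoxic sediment, which is the conventional setting for this inhibitor, and production almost stopped as expected.

Fit methane against time for each bottle, subtract the mean BES slope from the mean control slope, and report the difference with its uncertainty as BES-sensitive methanogenesis. Methanogens account for nearly all the production you measured.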